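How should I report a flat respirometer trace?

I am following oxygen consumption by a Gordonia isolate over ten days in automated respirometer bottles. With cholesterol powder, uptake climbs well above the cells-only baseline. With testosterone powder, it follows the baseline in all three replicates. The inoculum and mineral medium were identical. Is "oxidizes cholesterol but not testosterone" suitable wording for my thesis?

Best answer: That wording is premature. Respiration also depends on steroid delivery, and an isolate that handles bare cholesterol can still require a solubilizer for the more soluble testosterone.

Run testosterone three ways: alone, with methyl-β-cyclodextrin and with tyloxapol, using concentrations your cells tolerate. Include both additives, because either may work where the other fails. Subtract oxygen uptake in matching steroid-free bottles, and confirm testosterone loss against uninoculated ones by extracting the whole contents. A repeatable response in any formulation counts. Otherwise, write "oxidation was not detected" and name the three conditions.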